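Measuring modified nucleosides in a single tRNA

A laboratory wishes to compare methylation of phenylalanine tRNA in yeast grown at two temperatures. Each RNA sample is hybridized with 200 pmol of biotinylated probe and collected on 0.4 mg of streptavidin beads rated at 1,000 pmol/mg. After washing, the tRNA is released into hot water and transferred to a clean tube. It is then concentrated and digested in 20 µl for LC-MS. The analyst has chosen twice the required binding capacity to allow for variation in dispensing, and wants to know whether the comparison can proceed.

A generous bead allowance deserves attention when RNA is digested directly on the beads in a small volume. There, surplus beads add little capture and can sacrifice most of the signal, possibly by interfering with the enzyme or retaining its products. In this procedure, however, the tRNA moves to a clean tube before any enzyme is added. The digest contains no beads, so the ordinary safety margin is reasonable and the analyst should keep the planned 0.4 mg.

The comparison proceeds as follows.

1. Prepare RNA from at least three independent cultures at each temperature, and hybridize equal amounts with the probe.
2. Capture the hybrids and wash away unbound RNA, treating all tubes alike.
3. Heat the beads in water, separate them while the liquid is still hot, and transfer the eluate. Prompt separation limits reannealing to the probe. Clear the eluate again if any beads have followed it.
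4. Measure the recovered RNA and inspect a portion on a denaturing gel, since contaminating RNA would contribute its own nucleosides.
5. Concentrate equal amounts and digest them to nucleosides with nuclease P1 followed by alkaline phosphatase, using the buffer conditions recommended for each enzyme.
6. Add a fixed quantity of internal standard and quantify the nucleosides by LC-MS against calibration curves.
7. Divide the amount of each methylated nucleoside by that of an unmodified nucleoside from the same digest, and compare these ratios between temperatures.

A capture without probe reveals nonspecific RNA binding, while an enzyme-only blank reveals nucleosides introduced with the reagents. If yield is low, examining the unbound fraction and a second eluate helps distinguish incomplete capture from incomplete elution. With clean controls and adequate recovery, there is no reason to reduce the beads.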